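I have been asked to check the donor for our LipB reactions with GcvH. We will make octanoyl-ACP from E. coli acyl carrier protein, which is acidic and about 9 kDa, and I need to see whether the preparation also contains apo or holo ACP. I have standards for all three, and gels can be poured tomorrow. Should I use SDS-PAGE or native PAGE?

Again I have slight modifications of a small acidic protein, the kind whose mobility in detergent is badly predicted by mass. That makes it risky to dismiss a gel by calculation alone. GcvH is the case I remember: its octanoylated form unexpectedly runs below the apo form on 12% SDS gels, and more distinctly than on 12% native ones.

But that trap needs a choice resting only on mass, and the advantage belongs to GcvH. My bands will be forms of ACP, for which native PAGE is the established way to distinguish apo, holo and octanoyl species.

I will pour the native gel, load the preparation in sample buffer without SDS beside the three standards, and identify any leftover apo or holo protein by matching bands.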